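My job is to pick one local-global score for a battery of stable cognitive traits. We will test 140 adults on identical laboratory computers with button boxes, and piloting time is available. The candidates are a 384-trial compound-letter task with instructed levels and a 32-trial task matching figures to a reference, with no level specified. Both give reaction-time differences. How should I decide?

The obvious worry is uneven response timing across devices, but identical hardware takes care of that.

What needs thought is that "stable" refers to other days, while the handiest statistic, the split-half, compares pieces of one day. An estimate can repeat beautifully because something influential never varied. I remember this from brain imaging: the network layer that best fits an auditory region holds across listeners, then changes with the comparison metric.

My unvaried ingredient would be the session. A participant's momentary state probably enters both halves and passes for a trait. On split-halves I would almost certainly choose the letters, and our battery would carry a score that says little about next week.

I can't just discount both candidates equally, since their stability differs. Directed bias retests around 0.3-0.4, and extra trials don't rescue it. Undirected matching can approach 0.7 even as a reaction-time difference, though I should hold that figure loosely. And with at most eight trials behind each half's medians, a poor matching split-half is too imprecise to limit my forecast, corrected or not.

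I'll favour matching, mix in 32 free-choice trials, and pilot both tasks twice, a week apart. Bootstrapping participants, I'll estimate stability as retest divided by the geometric mean of the corrected split-halves. If matching proves noisy but stable, I'll add trials.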